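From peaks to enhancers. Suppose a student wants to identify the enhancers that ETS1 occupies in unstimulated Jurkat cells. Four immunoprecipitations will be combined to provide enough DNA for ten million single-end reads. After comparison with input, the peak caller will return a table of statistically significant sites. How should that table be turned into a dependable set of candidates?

Even below 1% FDR, about a quarter of such peaks fall beyond the DNase-sensitive regions of primary T cells. Nearly all of these are distal, and most fail ChIP-qPCR. To learn whether accessibility or a stricter score removes them better, assay about ten distal peaks outside those regions and ten score-matched distal peaks inside, using two fresh ChIPs. Passing requires mean input-normalized enrichment at least twice that of two negative regions. Tighten the cutoff when passing follows score in both groups. When only inside peaks pass, retain only the accessible candidates.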